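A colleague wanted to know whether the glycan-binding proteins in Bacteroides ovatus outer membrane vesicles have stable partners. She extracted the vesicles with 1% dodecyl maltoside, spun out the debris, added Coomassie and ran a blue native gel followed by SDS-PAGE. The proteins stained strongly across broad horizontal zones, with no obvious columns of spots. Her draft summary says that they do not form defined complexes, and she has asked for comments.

That conclusion is premature, because smearing can conceal complexes. Dissolved vesicle lipid may be responsible, and her spin would have left it in the sample. Before adding dye, she should dilute cold extract tenfold in native buffer containing 0.5% dodecyl maltoside, then reconcentrate it to its initial volume on a 100 kDa regenerated cellulose ultrafilter. This keeps complexes without greatly concentrating the detergent. Since the remedy has only qualitative support, she should compare equal protein amounts with and without washing and see whether aligned spots emerge.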